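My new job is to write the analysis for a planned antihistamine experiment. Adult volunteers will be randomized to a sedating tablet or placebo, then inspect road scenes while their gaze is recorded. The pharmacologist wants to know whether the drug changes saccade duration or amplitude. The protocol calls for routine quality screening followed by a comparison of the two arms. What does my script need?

Sleepy volunteers might lower their eyelids, so the drug arm could lose more samples while still passing screening. Randomization won't balance something that happens after dosing.

Would a little loss matter? It does in VR search comparisons of children with and without ADHD, where adjustment can make saccade differences inconclusive with typical losses of roughly 1% or less. I can't assume that carries over to a drug experiment, but I can check.

I'll compare invalid percentages between arms. If they differ, I'll model each outcome on treatment alone, then add each volunteer's percentage as a continuous predictor.

I hesitate to adjust for something the drug causes, since I might subtract real sedation. Yet drug-induced gaps could still distort the saccades I measure. With no evidence on which model is more accurate, I'll show both estimates and intervals and call the adjusted one a sensitivity analysis.

If they agree closely, I'll say the effect withstands adjustment for total loss. A much smaller or inconclusive effect won't prove the tracker fooled us. For that outcome, or arms with no overlap in loss, I'll tell the pharmacologist that treatment and tracking quality remain entangled.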